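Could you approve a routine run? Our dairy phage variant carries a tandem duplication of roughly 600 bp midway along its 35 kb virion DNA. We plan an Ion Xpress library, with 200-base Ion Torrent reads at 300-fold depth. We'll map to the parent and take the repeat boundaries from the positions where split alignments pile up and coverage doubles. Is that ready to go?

Most people would ask whether thin coverage could hide the repeat, but 300-fold is ample.

What made me pause is that both your indicators come from one library, and indicators with a common source can share a blind spot. Two stains for DNA breaks, for instance, can fade together while breaks remain, possibly because the signalling behind both has failed.

For that to hurt you, the boundary would have to be inferred from where fragments stop. That is the trouble with terminal repeats, where an Ion Torrent peak and coverage step can both lie about 75 bp inside the true end, and only count as approximate until run-off Sanger sequencing.

Your repeat, however, is in the middle of the molecule. The alignments split because reads continue from one copy into the next, spelling out the junction base by base. Losing DNA from the genome's tips cannot move that junction. Run it as planned, and report the boundaries from the split reads.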